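A lead acetate strip above a bacterial culture darkens as hydrogen sulfide escapes. Add aminooxyacetate to inhibit production, and the strip can turn darker still. The inhibitor probably also hits sulfide-consuming enzymes that use the same cofactor as its target.

Or treat an artery with capsaicin to knock out its sensory nerves. The peptide they release shuts down nitric oxide synthesis in the lining, and that lost dilation is scored as neural. Whether reversed or inflated, each answer includes an action nobody intended.

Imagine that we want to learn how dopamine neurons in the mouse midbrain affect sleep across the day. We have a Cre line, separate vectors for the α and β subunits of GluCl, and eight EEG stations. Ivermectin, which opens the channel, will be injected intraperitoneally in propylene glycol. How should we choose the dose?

Sleep, like gas output or vessel width, sums many influences, so choosing the dose with the biggest response may select for an unintended one. Here we know its direction. At 10 mg/kg, ivermectin alone can promote waking and suppress NREM and REM sleep, and we'd wrongly announce sleep-promoting neurons.

Choose instead using mice that shouldn't respond. Express β alone, which makes no functional channel, record 24 hours of baseline, give 5 mg/kg, and record at least 48 more. Their sleep should stay put. Then verify silencing in mice with both subunits. Do both checks, because the evidence is slim and so is the apparent margin: 5 mg/kg works, but at 2.5 mg/kg even the complete channel leaves sleep unchanged.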